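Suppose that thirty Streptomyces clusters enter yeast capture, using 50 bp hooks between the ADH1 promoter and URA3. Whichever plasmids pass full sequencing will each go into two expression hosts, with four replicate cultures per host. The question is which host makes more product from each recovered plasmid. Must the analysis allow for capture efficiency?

Rearranged inserts might seem a threat, but full sequencing excludes them.

The design does shorten a targeting element to fit a selection device, which can cause targets to drop out. Hooks this short miss some clusters, probably through inefficient recombination. When a particular cluster is essential, one places 1 kb arms around the whole cassette and cuts between promoter and URA3, retaining counter-selection.

Dropout may well occur here, but to bias the answer it would have to affect the two hosts differently. It cannot, since both receive the same verified plasmid, and no claim concerns the missing clusters. Keep the hooks, compare the replicate cultures plasmid by plasmid, and apply no correction for capture efficiency.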